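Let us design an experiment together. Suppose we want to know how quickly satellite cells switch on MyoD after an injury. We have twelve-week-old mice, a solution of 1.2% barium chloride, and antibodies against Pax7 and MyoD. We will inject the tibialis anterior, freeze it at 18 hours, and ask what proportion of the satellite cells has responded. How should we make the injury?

Most people would inject 50 µL to reach the whole muscle, and in doing so they would lose most of the cells they came to study. At 18 hours, that injection leaves far fewer detectable satellite cells than 10 µL does. Why is this easy to miss? By day four, proliferation looks similar with either volume, and the muscle goes on to regenerate well. The culprit could be the extra fluid or the fivefold dose of barium, but we need not settle that, because a smaller injection cuts both.

So we give 10 µL of the 1.2% solution, made in sterile demineralised water. Even then, expect to lose about half the count, which means our MyoD result describes only the cells that remain.

We also pay a price in coverage. Untouched patches add cells that may never have been activated, so we cut sections at several levels and score injured and spared areas apart. We include uninjured controls, and we put absolute counts beside every percentage. For this 18-hour question, load the syringe with 10 µL.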